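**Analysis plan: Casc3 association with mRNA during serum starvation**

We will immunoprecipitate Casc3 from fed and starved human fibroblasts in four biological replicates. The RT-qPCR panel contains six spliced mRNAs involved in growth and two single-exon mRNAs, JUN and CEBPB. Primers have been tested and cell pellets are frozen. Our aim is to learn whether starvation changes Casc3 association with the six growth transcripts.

**Background.** Each amplicon will be compared with itself in a control immunoprecipitation (IP). JUN and CEBPB will be treated as potentially weak binders, because Casc3 crosslinks to intronless RNAs as a class. If starvation halved binding to both a target and JUN, normalizing to JUN would conceal the change.

**Samples.** Every lysate will supply an input, a Casc3 IP, and an IP with an equal amount of matched IgG. All eight amplicons will be measured in each, alongside no-RT controls.

**Calculation.** Percent input equals 100 × f × 2^(Cq_input − Cq_IP), where f is input volume over lysate volume per IP. Each condition uses its own input. We will report both recoveries and compare log2(Casc3/IgG) between conditions. Unquantifiable IgG values will be replaced by the quantification limit, giving lower bounds on enrichment.

**Validation.** Published findings are mixed, and these two transcripts may show negligible binding here. We will call either one negative only if its recovery is near IgG and unaffected by confirmed Casc3 depletion.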